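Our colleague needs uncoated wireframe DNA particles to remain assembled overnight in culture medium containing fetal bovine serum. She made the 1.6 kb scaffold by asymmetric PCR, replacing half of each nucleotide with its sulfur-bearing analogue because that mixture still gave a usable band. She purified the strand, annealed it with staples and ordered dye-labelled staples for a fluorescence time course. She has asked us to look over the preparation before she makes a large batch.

The scaffold should be remade with 20% α-thio-dNTP. A usable PCR band is a poor guide, because folding fails well before synthesis does. It is already impaired around 35%, and at her 50% the particles can be expected to misfold and degrade readily. Weaker base pairing may be responsible, although that is unproven. Survival peaks near 15–20%.

She should proceed as follows.

1. Use 160 µM normal dNTP and 40 µM α-thio-dNTP for each of the four bases. These amounts describe the mixture, not measured incorporation.
2. Run asymmetric PCR with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. Gel-purify and pool the product, allowing for roughly 0.3–0.8 pmol per 50 µL.
3. Anneal 20 nM scaffold with 200 nM of each staple in TAE with 12 mM MgCl₂. She should not count on a larger staple excess to salvage the old batch.
4. Compare the particles with an unmodified control by both gel and atomic force microscopy. If unfolded scaffold is more common, reduce the substitution.
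5. Incubate donor-only and donor–acceptor particles in the medium, and finish with DNase. Calculate E = 1 − I_DA/I_D, where I_DA and I_D are donor intensities with and without acceptor. Estimate the intact fraction as (E − E_digested)/(E_initial − E_digested).

In 20% mouse serum, the rough expectation is that half the particles last ten hours, against a quarter without modification. That guidance comes from one geometry and may not hold for bovine serum or a longer incubation. Before scaling up, she should compare 0, 10, 15, 20 and 35% in a single serum lot and choose by folding and survival. The microscopy matters throughout, since FRET reports integrity only near the dyes.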